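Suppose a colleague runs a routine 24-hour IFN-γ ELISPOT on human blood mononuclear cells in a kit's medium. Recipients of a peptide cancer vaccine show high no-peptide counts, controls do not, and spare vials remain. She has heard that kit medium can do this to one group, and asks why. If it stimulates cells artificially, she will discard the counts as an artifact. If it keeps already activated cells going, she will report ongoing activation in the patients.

Nobody has established why it happens. An ingredient might stimulate primed cells through cross-reactivity, or the medium might sustain cells activated in the body, in which case a plainer medium would hide real activity. The effect is known from mouse splenocytes in one kit medium, which makes it something to test for in her human samples.

She should therefore choose neither write-up. Her quiet controls cannot exclude a medium effect, and losing the spots in another medium would not prove them meaningless.

She should split cells from affected recipients and clean controls between kit medium and serum-free RPMI, supplemented with 2 mM glutamine, 0.1 mM nonessential amino acids, and standard pyruvate and penicillin-streptomycin. At her usual cell number, each medium gets vaccine-peptide, irrelevant-peptide, no-peptide and positive-control wells for 24 hours.

Background in both warrants investigating handling and in vivo activation. Failed recall warrants checking viability and positive controls. If only RPMI lowers background and recall remains, she should use it for all donors and report the original counts as medium-dependent, making no claim about activation at the blood draw.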